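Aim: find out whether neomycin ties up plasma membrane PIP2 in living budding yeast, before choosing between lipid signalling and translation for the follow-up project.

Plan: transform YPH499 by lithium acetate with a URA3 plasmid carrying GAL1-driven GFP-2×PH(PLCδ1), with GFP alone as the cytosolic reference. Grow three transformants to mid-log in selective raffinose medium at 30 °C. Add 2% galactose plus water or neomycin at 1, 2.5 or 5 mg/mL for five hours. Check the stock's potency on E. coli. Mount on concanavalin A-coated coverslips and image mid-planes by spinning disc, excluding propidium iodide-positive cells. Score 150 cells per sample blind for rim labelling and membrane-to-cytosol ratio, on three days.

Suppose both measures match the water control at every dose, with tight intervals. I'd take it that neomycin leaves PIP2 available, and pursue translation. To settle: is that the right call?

Before trusting an unchanged rim, I want to know whether this experiment could have made it change. Adding neomycin with galactose might reduce reporter synthesis, but a ratio tolerates moderate expression differences, and scorable rims show that the probe was made. Raffinose avoids glucose repression, while GFP alone defines the cytosolic pattern. Excluding propidium iodide-positive cells could discard the most affected ones, though it is reasonable for a question about living yeast.

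Exposure is harder to dismiss. PIP2 faces the cytoplasm, and neomycin is a polycation that crosses membranes poorly. Laboratory yeast are generally quite resistant, and acidic selective medium containing ammonium sulfate can further weaken aminoglycoside action. The doses are high, roughly millimolar, but that says little about the concentration inside. Killing E. coli shows that the stock is active without showing that it enters YPH499. If little gets in, both PIP2 and ribosomes are spared, and the result favours neither project.

The probe also concerns me. Two linked PH domains bind the membrane avidly, and five hours of GAL1 induction supplies plenty of them. They could outcompete neomycin and stay at the rim even while weaker endogenous binders lose access to PIP2. Having the drug present first does not prevent this, because binding is reversible. Tight intervals would then only describe an insensitive measurement precisely.

I would not choose translation on this result, and would make two changes. First, establish a dose and medium in which neomycin measurably affects this strain, such as by slowing growth, and image under those conditions. Second, use a weaker, modestly expressed single-PH probe shown to respond to partial PIP2 loss, for example in a temperature-sensitive mss4 strain. An unchanged rim would then make translation the more reasonable bet, without proving it. I am fairly sure the present design carries a serious risk of a false negative, although neomycin may truly leave PIP2 available.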